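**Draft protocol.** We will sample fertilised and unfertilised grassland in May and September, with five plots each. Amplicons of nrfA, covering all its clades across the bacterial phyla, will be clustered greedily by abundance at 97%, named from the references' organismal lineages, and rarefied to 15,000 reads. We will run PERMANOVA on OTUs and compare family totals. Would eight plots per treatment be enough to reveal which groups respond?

**Comments.** The replicate number depends on what is being counted, and these groups are defined by an ancestry that the measured gene doesn't follow. Where labels and similarity conflict, classifier support probably disperses among unrelated labels, and unlike things land in one leftover bin. Replication cannot unmix them.

With nrfA, that bin is unclassified Bacteria. Responsive OTUs could drop out of your family totals, making fertiliser seem unimportant even with eight plots. Separately, limited evidence suggests that greedy clustering weakens treatment contrasts for this gene. Settle the analysis on pilot data first:

1. Cluster with OptiClust at 97%. Don't count on tightening greedy clustering to 98%.
2. Assign every reference copy to its gene clade, and prefix all six ranks, as in `CladeX_Bacteria;CladeX_Phylum;`.
3. Classify, choosing the cutoff with held-out references, and total the reads by clade and deepest supported taxon.
4. Repeat rarefaction about ten times, testing the full OTU table each time for stability.
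5. Choose the plot number from the variation in these totals and distances.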